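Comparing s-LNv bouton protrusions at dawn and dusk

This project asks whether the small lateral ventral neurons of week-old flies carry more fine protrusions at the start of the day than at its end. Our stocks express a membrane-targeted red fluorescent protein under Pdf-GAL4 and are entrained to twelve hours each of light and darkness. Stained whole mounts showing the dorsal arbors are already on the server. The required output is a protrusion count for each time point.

1. Use freshly dissected, unfixed brains, because fixation strips boutons of their many filopodia even when arbors look intact.
2. Match temperature and membrane reporter copy number, since both may influence remodelling.
3. Stagger single dissections, so that each falls within its circadian window.
4. Mount in saline on poly-lysine, posterior towards the objective, to keep terminals still and accessible.
5. Capture native fluorescence at low power within about 15 minutes, because explants deteriorate. Check this provisional limit with repeated stacks.
6. Count filopodia per bouton and per terminal blind to avoid bias, treating brains as replicates.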